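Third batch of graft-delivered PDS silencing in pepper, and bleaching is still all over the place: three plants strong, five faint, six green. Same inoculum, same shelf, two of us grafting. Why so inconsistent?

My best bet is variation in how well and how quickly the grafts join. A scion can stay green with a poor vascular connection, so the virus arrives late or in small amounts. With two of you grafting, first sort all three batches by operator and inspect the unions. Matching stem diameters, clipping firmly and giving a week of shade and high humidity should tighten things up.

Next comes donor titre, since the same inoculum doesn't give equally infected shoots. Use donors of one age, confirmed by RT-PCR, and take tissue from the same position. Pepper also silences patchily, particularly when older or warm, so use young, uniform plants and, if this is TRV, hold them at about 20 to 22°C.

To tell these apart, test the newest leaves of all fourteen for vector, with primers flanking the PDS insert. No virus in the green plants means delivery failed. A shortened product means the insert was lost, so start fresh donors. Intact vector with little bleaching points to low titre, timing or plant response, so rescore in two weeks.

Next batch, split each donor's shoots between you and label every graft by donor and operator. Pinching the recipient back once the union heals encourages new growth, where bleaching shows. If it stays erratic and your vector allows, agroinfiltrate cotyledons directly.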